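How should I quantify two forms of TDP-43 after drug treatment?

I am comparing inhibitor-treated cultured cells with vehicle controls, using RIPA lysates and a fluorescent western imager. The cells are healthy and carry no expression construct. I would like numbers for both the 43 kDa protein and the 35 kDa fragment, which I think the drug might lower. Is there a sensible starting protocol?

Your cells are unstressed and untransfected, which means you are looking for a decrease in a band that is already faint. An antibody's success with stressed or overexpressing cells tells you little about that task.

Try Abcam ab57105 first. The common alternative, Proteintech 10782-2-AP, is fine for full-length TDP-43 but can fail on the basal fragment, even though its immunogen overlaps it. GSK3 inhibition, for example, can remove over half the fragment with little change at 43 kDa, so you could wrongly call a drug inactive.

1. Resolve cleared lysate on a 4–12% gel and wet-transfer it to PVDF.
2. Apply ab57105 at 1:1,000 overnight at 4°C, then a near-infrared anti-mouse antibody.
3. Take light and heavy exposures, measuring each band only where it is unsaturated and distinct from its neighbour.
4. Subtract local background. Divide each band by the loading control, and the fragment by full-length, then normalise to vehicle.

This preference has thin support and reports conflict. Compare both antibodies on your controls, checking that the fragment leaves room to measure a large decrease.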